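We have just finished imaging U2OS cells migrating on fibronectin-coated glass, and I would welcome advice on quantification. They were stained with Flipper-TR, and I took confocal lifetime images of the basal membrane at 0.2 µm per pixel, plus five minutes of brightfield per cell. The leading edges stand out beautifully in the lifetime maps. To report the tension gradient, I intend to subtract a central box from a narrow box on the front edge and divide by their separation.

Your pixels record mostly glass-adhered membrane until they reach the outline, where free membrane also enters the focal volume. Free membrane reads roughly 0.25 ns higher, which probably produces much of that striking border. It occupies the outer 1–2 µm even without protrusion, so your narrow box could roughly double the apparent gradient.

Measure the long, nearly straight decline behind it:

1. Pick front and rear sectors from the brightfield motion, and average lifetime in 0.5 µm bands of edge distance d.
2. Set a cutoff where the pooled rear curve becomes flat, initially 2–3 µm, and apply it to the front too.
3. For every cell, fit τ(d) = a − G·d between the cutoff and 10–12 µm, or an earlier shared plateau.
4. Report G, which should be around 0.01–0.02 ns/µm for persistent migration.

Because this window has not been benchmarked, look for a flat rear and little change when the cutoff moves 1 µm inward. As a control, 20 µM Y-27632 with 5 µM latrunculin B and 8 µM jasplakinolide should abolish the slope and spare the border.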